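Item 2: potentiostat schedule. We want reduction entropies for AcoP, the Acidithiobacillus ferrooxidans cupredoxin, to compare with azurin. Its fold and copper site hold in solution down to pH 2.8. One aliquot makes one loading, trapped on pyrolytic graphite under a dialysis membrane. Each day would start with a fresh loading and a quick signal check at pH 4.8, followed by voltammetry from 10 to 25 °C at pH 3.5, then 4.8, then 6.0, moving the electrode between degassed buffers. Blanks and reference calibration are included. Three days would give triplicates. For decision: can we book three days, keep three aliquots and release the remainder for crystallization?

Three aliquots are enough provided each loading survives a whole day and is unchanged by the buffers it has already seen. Carrying one loading through a pH and temperature series works for a robust protein like azurin when it stays native at the electrode and responds reversibly. For AcoP, your evidence of stability comes from solution. Under the membrane, much of the signal may come from molecules adsorbed on graphite, where acid changes the charge on both protein and surface, and contact can distort a copper site that would be secure in solution.

That makes starting at pH 3.5 a risk. If the layer changes irreversibly there, the measurements at 4.8 and 6.0 inherit the damage, and the morning signal check will already have passed. An altered site could still give tidy peaks, and three days in the same order would reproduce the error nicely. The short temperature span makes this matter, because a drift of just 3 mV over 15 degrees appears as about 19 J per mole per kelvin of reduction entropy.

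Thermal unfolding is unlikely at 25 °C, degassing deals with oxygen, and the blanks and calibration cover graphite signals and reference offsets. The membrane limits protein escape. None of these shows that the retained protein is in its starting state, and once the remainder goes into crystallization, you have nothing for a repeat.

Book the three days, with two changes. Run pH 4.8 first, then 6.0, then 3.5, returning briefly to 4.8 at the starting temperature after each series, since an acidophile's protein shouldn't be assumed safe at 6.0 either. Also hold the remaining protein until the first day's scans are in. If the midpoint potential returns within a millivolt or two, with similar peak shape and no major loss of area, keep the two aliquots you still need and release the rest that evening. If it doesn't, keep enough to give the offending pH its own fresh loadings and shorter runs, and report an entropy there only if the potential holds steady.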